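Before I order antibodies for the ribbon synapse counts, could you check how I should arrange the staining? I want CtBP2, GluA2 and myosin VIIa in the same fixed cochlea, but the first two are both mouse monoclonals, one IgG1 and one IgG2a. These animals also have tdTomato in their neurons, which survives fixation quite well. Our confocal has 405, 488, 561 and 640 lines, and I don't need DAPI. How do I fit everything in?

Put myosin VIIa on 405 and separate the two mouse monoclonals with isotype-specific secondaries. Myosin VIIa is abundant and only has to outline the hair cells, so it tolerates the weakest channel.

1. On 405, use rabbit anti-myosin VIIa at about 1:200, with goat anti-rabbit Alexa Fluor Plus 405 or a similar dye.
2. On 488, use the IgG2a anti-GluA2 at about 1:500 to 1:1000, with goat anti-mouse IgG2a Alexa Fluor 488.
3. On 561, image the native tdTomato.
4. On 640, use the IgG1 anti-CtBP2 at about 1:200, with goat anti-mouse IgG1 Alexa Fluor 647.

Order secondaries cross-adsorbed against the other mouse subclasses, and avoid general anti-mouse IgG, which would bind both primaries.

GluA2 is the fussy stain and suffers from overfixation. Start with 4% paraformaldehyde for 20 to 60 minutes, and decalcify in EDTA only as long as needed. Block for an hour in 5% goat serum with 0.3 to 1% Triton, then apply the primaries together overnight. Incubating at 37 °C in a sealed tube often improves GluA2 considerably. Follow with secondaries at 1:500 for two hours, and use a mountant without DAPI, which would swamp the myosin channel.

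On the first run, omit each mouse primary in turn while keeping all the secondaries, to check cross-reactivity. Include an unstained tdTomato piece too, because 488 also excites tdTomato and bleed-through in afferent terminals could resemble GluA2. Scan sequentially and collect green at about 500 to 540 nm.

If myosin is too dim, try a biotinylated anti-rabbit followed by Brilliant Violet 421 streptavidin. You can also count inner hair cells from their CtBP2-stained nuclei.

For counting, use a 60x or 63x oil objective with 0.2 to 0.3 µm steps, and score apposed CtBP2 and GluA2 puncta. Expect roughly 15 to 20 per inner hair cell in the healthy adult mid-cochlea.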